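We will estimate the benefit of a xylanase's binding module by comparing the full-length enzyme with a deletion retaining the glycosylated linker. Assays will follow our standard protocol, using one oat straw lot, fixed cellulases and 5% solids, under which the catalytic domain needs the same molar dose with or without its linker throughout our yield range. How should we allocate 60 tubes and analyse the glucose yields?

Review: Replication helps only if the comparator is fair, and this one carries a remnant of the region being removed. Such remnants mislead when they depress the performance of what is left. A glycosylated linker can do that on biomass, making a binding module look too beneficial, although laboratories disagree and each system needs checking.

Here the relevant check is already in hand: the two truncated forms are equivalent on this straw under these conditions. There is no penalty to inflate the ratio, so proceed with two constructs.

Use nine molar doses of each in triplicate, covering at least a hundredfold range and closely spaced at the low end. Give the remaining six tubes to cellulase-only controls. Interpolate doses at several glucose targets, avoiding the plateau, and report deletion dose divided by full-length dose with confidence intervals.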